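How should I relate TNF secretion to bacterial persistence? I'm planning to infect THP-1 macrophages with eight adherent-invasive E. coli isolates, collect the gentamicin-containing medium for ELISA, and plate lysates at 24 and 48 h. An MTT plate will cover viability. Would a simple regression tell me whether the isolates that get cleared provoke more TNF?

First establish that your low counts mean clearance. Certain adherent-invasive isolates leave dying THP-1 cells alive even when the metabolic readout matches uninfected wells. Your lysates would miss them, so you could end up correlating TNF partly with escape.

After saving the ELISA sample, wash twice in PBS and plate the last wash to spot carryover. Add 1 mL of RPMI without antibiotics and wait 2 h. Spin that medium down and plate the recovered bacteria, then lyse the cells in 1% Triton and plate those too. Calculate medium CFU/(medium CFU + lysate CFU).

Don't assume numbers hold still while you wait. For each isolate, harvest a spare well's medium at 20 min, remove macrophages with a gentle spin, and count colonies then and after 2 h at 37 °C. An OD reading won't register growth at that density. If there is growth, try cutting the wait to 20 min and see that release is still measurable.

Then plot TNF against lysate counts and release separately, and leave high releasers out of any group you label cleared.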